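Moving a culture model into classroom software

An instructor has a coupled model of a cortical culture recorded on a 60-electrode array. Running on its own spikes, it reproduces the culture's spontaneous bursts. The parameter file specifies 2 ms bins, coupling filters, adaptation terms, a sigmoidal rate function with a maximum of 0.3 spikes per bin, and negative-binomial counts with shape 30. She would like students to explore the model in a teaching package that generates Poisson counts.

Begin by comparing the largest mean count the model can reach with its shape parameter. For mean λ and shape r, negative-binomial variance is 1 + λ/r times Poisson variance. Here λ cannot exceed 0.3 and r is 30, so the ratio never passes 1.01. Even at the ceiling, both distributions leave about 74% of bins empty. The instructor can use the Poisson generator with her existing parameters.

The comparison is worth making because some bursting models operate with λ well above r. In those, runs of empty bins appear to collapse the saturated, self-exciting state and so finish each burst. Substituting Poisson draws then tends to give frequent but prolonged bursts, while refitting under Poisson tends to give very few. Although the evidence is only qualitative, such models should retain their noise, by multiplying λ by an independent Gamma(shape r, scale 1/r) draw for each electrode and bin. Her model has practically no excess zeros to lose, so whatever ends its bursts will survive the move.

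The transfer is therefore an ordinary one.

1. Copy the biases, coupling filters, adaptation gains and time constants without alteration.
2. Reproduce the same rate function, including its ceiling, and keep the 2 ms step.
3. Check the units. If the package expects spikes per second, divide each mean count by 0.002, which makes the maximum 150.
4. Draw each electrode's count from Poisson(λ), and feed those counts back into the coupling and adaptation terms.
5. Run the network unaided, and compare burst durations, sizes, intervals and activation order with the original simulation and the recording.

She should expect the two simulations to agree to about the variation between runs. A clear mismatch would point first to a transfer error, such as a transposed coupling matrix or a filter shifted by one bin. Neither refitting nor an added noise source is needed.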